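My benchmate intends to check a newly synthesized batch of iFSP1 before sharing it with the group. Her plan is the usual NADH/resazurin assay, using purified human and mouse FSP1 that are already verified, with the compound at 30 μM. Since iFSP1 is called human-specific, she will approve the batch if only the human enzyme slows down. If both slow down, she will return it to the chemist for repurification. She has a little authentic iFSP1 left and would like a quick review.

The 30 μM dose is above the IC50 for the enzyme she expects to be spared. In this assay, iFSP1 inhibits purified mouse FSP1 with an IC50 of roughly 13 μM, against 0.3 μM for human FSP1. A perfectly good batch will slow both enzymes substantially, so her rule would send it back.

She should use the remaining authentic compound to measure a reference curve for each species, and run the new batch beside it. That means preincubating 3 μM mouse or 0.3 μM human enzyme for 10 minutes with each dilution series or 0.1% DMSO. She then adds NADH to 500 μM, waits for a stable absorbance at 340 nm, and starts with 200 μM resazurin. Initial slopes are normalized to DMSO and fitted against log concentration across three independent runs.

I would have her approve the batch's activity when it reproduces the authentic compound's curves on both enzymes, including the fall in mouse activity at the highest doses.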